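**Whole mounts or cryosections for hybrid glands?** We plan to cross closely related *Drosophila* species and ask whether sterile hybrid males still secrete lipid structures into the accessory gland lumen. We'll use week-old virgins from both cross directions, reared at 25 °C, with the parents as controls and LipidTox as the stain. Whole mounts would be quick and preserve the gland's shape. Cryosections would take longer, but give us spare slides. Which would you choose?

**Best answer:** Your interesting result would be a missing signal from inside a closed compartment, judged against controls with different walls. Any probe that has to soak inward will underreport in the least permeable sample. In magnetic resonance work, for instance, fungal material can sit in a signal-enhancing solution to no effect until it is ground, probably because the active molecule can't otherwise approach the dense wall polymers.

For you, the obstacle would be the gland wall. When fixed and intact, it can keep lipid dye out in one *Drosophila* species and admit it in relatives. That hybrids differ from their parents in this way is only a suspicion, but if they do, you could blame sterility on a secretion defect that doesn't exist.

I'd take the sections, which put dye directly on the secretion. Keep solvents and detergents away from them, and check that the lumen retains its contents. If you fall back on whole mounts, treat even a perfectly reproducible negative as unknown until you have punctured more glands and stained again. Either way, process a positive parent identically, stain spare material with LysoTracker Deep Red (1:100, one hour), and view some living glands by differential interference contrast. Claim absence only if neither dye finds the structures in exposed secretion and the label-free images agree.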